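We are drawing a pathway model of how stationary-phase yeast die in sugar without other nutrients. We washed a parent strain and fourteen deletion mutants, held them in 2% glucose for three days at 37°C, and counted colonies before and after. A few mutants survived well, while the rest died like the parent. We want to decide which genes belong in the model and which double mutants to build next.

The model depends on what a dead mutant tells you, so start with how the counts arise.

Survival is S = final CFU / initial CFU, where CFU means colony-forming units. Suppose glucose kills by two independent routes. One requires your gene and removes A logs of viability, while the other bypasses it and removes B logs. The parent loses A + B logs and the mutant loses B.

Now suppose that total killing levels off at M logs. Observed protection becomes min(A + B, M) − min(B, M). When glucose is just sufficient for full killing and B is small, protection is large. If excess glucose raises B to M, protection vanishes although the parent's survival is unchanged.

This bypass is an unproven explanation, but the practical risk stands. Killing can plateau near 10 mM, and 2% glucose, which is 110 mM, can hide about three logs of protection. More replicates will not recover it. Before dropping any gene, do the following.

1. Titrate the parent at 0, 2, 4, 6, 8, 10, 20 and 110 mM, fixing culture age, density, temperature and duration, with 2% sorbitol throughout. The evidence covers only one strain background, so your plateau may differ.
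2. Take the lowest fully killing dose, making sure that counts exceed the plating detection limit.
3. Retest all fourteen mutants and the parent at that dose, at 110 mM and without glucose.
4. Calculate P = log10(S_mutant / S_parent) at each dose, then estimate P_low − P_high with a confidence interval from independent cultures.
5. Verify that glucose remains in the low-dose supernatant, and check protected mutants by reactive oxygen and propidium iodide staining at one hour.

Include genes whose deletion protects at either dose, marking low-dose-only effects as dose-dependent. Choose double mutants from that revised set and assay them at both doses.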